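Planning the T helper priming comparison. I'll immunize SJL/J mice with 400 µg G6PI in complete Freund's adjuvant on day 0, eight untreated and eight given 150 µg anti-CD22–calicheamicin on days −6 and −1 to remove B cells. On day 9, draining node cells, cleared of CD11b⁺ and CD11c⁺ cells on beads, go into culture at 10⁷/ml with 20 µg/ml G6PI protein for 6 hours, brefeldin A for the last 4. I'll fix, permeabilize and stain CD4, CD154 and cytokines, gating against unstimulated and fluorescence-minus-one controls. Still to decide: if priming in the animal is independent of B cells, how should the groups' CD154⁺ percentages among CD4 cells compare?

CD154 induction in this assay depends on T cells seeing peptide on MHC class II. Whole G6PI must first be taken up and processed by presenting cells in the well, and six hours allows little time for that, especially with brefeldin A hindering export of new complexes after the second hour. The CD11b/CD11c beads remove most dendritic cells and macrophages, leaving B cells as the main presenters. Untreated mice will supply plenty, including G6PI-specific B cells that capture the protein efficiently, whereas depleted mice will supply very few.

The cultures therefore differ in their ability to reveal primed cells. Even if priming in the animal is identical, I expect a lower CD154⁺ percentage in the depleted group, possibly much lower, with cytokine-positive cells falling alongside it. Expressing results per CD4 cell corrects for the changed cell composition but cannot recover cells that never saw antigen. Unstimulated and fluorescence-minus-one controls only set the background and gates.

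I'll change the restimulation so that both groups have the same presenters: purify CD4 cells from each mouse and add them at a fixed ratio to one pool of T-depleted splenocytes from naive SJL/J mice, preloaded with G6PI and dye-labelled for exclusion. With presentation equalised, B cell-independent priming should give similar CD154⁺ percentages. Only a deficit that survives this change would point to impaired priming in the animal.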